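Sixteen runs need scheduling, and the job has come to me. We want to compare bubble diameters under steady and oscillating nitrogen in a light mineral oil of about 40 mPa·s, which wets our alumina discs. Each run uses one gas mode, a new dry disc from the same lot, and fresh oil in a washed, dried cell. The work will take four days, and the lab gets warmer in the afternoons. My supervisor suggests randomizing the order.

Is there any reason not to randomize? There would be if one diffuser stayed in the oil across mode changes. Oscillation probably draws viscous, wetting liquid into the pores, and later steady bubbles can remain smaller for half an hour or until the diffuser is dried. In that arrangement I would need all the steady measurements first.

Here every run gets a new dry disc and fresh oil, and sees only one mode. No steady disc will ever have experienced oscillation, so there is nothing to carry over. My real concerns are temperature and variation between discs, which randomization handles well.

I'll follow the suggestion. Each morning and each afternoon will contain one run of each mode in random order. I'll match mean outlet flow, log oil temperature and let bubble size stabilize before filming. Every run contributes one number-mean diameter. I'll report the reduction as 1 − (oscillating mean/steady mean), and estimate its uncertainty from the eight half-day pairs.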